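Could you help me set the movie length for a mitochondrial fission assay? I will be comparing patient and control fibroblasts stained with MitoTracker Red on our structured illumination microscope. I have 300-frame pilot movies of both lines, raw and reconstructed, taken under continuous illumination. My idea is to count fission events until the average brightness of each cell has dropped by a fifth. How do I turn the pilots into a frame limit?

Base the limit on the brightness of the mitochondria themselves. As light injures them, MitoTracker Red can escape into the endoplasmic reticulum (ER) and go on glowing. The cell average may hold steady or even climb, so your rule could have you counting breaks in damaged mitochondria, or mistaking ER tubules for connections between them.

1. Use averaged raw images for intensities if reconstruction rescales each frame.
2. Draw a fixed outline around each cell and a background region in empty space nearby.
3. Lightly smooth a duplicate stack and compute a new Otsu threshold at every frame. This step matters most. Mitochondria wander out of a fixed mask, and a fixed threshold drops fading pixels and hides loss.
4. Look at masks from the beginning, middle and end. If they include ER or lose faint mitochondria, stop the curve there or segment an independent mitochondrial marker.
5. On unsmoothed data, record the means of the mask (M), cell (C), cytoplasm beyond a slightly enlarged mask (O) and background (B).
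6. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, together with the same expression for C. Note the final mitochondrial value and where that curve reaches 0.8.
7. Plot (O − B)/(M − B). An upward trend, early brightening or a cell curve above the mitochondrial one suggests relocation. Confirm it with line profiles in cells expressing an ER marker.
8. In the reconstructions, measure full width at half maximum across mitochondria. Note when it reaches 125% of its initial value, which signals light damage.

I would end the assay before the earliest of 20% mitochondrial loss, evident ER staining or that much swelling. Apply the shorter limit to both lines, since they may tolerate light differently.

The masking and ratio are working suggestions, so see whether the limit holds when you nudge the thresholds. Timings from other cells or microscopes will not reliably transfer.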